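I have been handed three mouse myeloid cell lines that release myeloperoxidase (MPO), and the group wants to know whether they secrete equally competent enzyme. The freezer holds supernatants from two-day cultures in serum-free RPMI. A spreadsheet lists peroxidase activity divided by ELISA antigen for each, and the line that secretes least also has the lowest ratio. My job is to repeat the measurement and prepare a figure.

Before I repeat anything, I should think about those two days in the flask. Cells make hydrogen peroxide, as does illuminated medium, and peroxide permanently inactivates MPO. The ELISA counts the dead enzyme anyway. The loss varies by line and is probably worst in weak secretors, so our ranking could be backwards. Having no serum or pyruvate to scavenge peroxide probably made matters worse.

I cannot repair the frozen samples. What I need above all is new cultures with catalase present while the cells secrete.

I'll use complete medium, keep it dark, and titrate catalase in each line from around 0.5 µM. That is only a tolerated starting dose, and rescue is known from just a few lines, so I must find one concentration where all three of mine plateau. I'll run catalase-free flasks alongside, plus untransfected, MPO-negative cells with catalase for background.

Every 24 hours I'll renew the medium and catalase, keeping the harvests separate. Each gets 50 nM catalase and 1 mM PMSF, a clearing spin, and storage at −80°C.

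If the weak line needs concentrating, I'll dilute about 7 mL twofold in pH 7.3 buffer with catalase, bind it to 50 µL of SP-Sepharose, wash with 200 mM NaCl, elute with 1 M NaCl, and dialyze.

I can't put TMB straight into these samples, since catalase would consume the assay's peroxide and serum would interfere. I'll capture the enzyme on high-binding plates coated with 2 µg/mL polyclonal antibody against mouse MPO, wash, and develop for 30–45 minutes. The ELISA gets its own wells because that reaction can destroy antigen.

One purified mouse MPO stock will calibrate both, at roughly 4–250 ng/mL for activity and 0.5–30 ng/mL for antigen, provided those ranges suit my reagents. Then I'll calculate 100 × active MPO / total MPO and check that protected samples approach the standard. Only a gap that survives saturating catalase would make me suspect the enzyme itself.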